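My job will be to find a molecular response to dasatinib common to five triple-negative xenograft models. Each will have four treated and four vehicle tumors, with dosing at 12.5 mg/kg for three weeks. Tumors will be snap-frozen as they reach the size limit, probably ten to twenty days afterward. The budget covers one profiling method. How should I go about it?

These samples will be separated from a lengthy treatment by many half-lives. It is easy to assume that fast signaling events will have reset, but plasma kinetics cannot tell me when tissue recovers from repeated dosing. On that assumption I would skip phosphorylation, choose RNA sequencing in hope of a more durable trace, and perhaps report that the models share nothing.

With this regimen, Src family kinases, their substrates and other targets can stay less phosphorylated for one to three weeks, even where tumors regrow and bulk RNA shows no common response. That is unexplained and thinly documented, so I must estimate its size myself.

I will spend the money on phosphotyrosine, using isobaric labeling, antibody enrichment and then metal affinity. Supernatant medians from the immunoprecipitation will set the loading correction, preserving any broad decline. I will record each tumor's size and days off drug, express sites as log2 ratios to their own model's vehicle mean, and test across models with Benjamini–Hochberg correction. After confirming the direction in each model, I will run kinase enrichment on the decreased phosphoproteins.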